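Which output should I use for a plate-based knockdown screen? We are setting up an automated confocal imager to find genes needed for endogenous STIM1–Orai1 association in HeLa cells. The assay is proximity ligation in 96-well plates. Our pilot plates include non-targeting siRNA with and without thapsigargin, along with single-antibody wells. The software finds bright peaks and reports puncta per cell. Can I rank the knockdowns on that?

Let your pilot wells decide before you screen. Store depletion clusters these proteins, which can make puncta larger, more numerous or both. A peak finder discards size, so it may report no change in cells that responded well. Labs get mixed results on whether counts rise, and the cause is untested, so check on your own plates.

These settings are reasonable defaults rather than validated requirements.

1. Process compared wells together with identical amplification times, since amplification also changes spot size.
2. Collect unsaturated images with several pixels across the smallest spot. Keep plane selection or projection consistent, remembering that projections can merge spots at different depths.
3. Outline cells from a separate stain and subtract background.
4. Set one threshold per experiment from the single-antibody wells, confirming that unstimulated spots survive. Turn off automatic thresholding of individual images, which would distort area.
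5. Run Analyze Particles in Fiji within each cell. Exclude noise with a minimum size, but use no watershed, circularity filter or tight maximum, as these split or remove enlarged spots.
6. Export count, total area and integrated intensity. Calculate mean spot area in µm² as total positive area divided by count, leaving it undefined for cells without spots.
7. Compare count, area and intensity between stimulated and unstimulated non-targeting wells across independent pilots. Commit to the measure that separates them most reproducibly, and estimate your effect size from it. This is the step that matters most.
8. In the screen, find the stimulated versus unstimulated change for each knockdown, then compare it with the non-targeting change across independent experiments.
9. Check that area and intensity agree and that hits survive modest threshold shifts. Follow up by measuring store-operated calcium entry.

If counting wins in step 7, use it. If area wins, report it as a relative index of proximity, because it does not give a number of complexes.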